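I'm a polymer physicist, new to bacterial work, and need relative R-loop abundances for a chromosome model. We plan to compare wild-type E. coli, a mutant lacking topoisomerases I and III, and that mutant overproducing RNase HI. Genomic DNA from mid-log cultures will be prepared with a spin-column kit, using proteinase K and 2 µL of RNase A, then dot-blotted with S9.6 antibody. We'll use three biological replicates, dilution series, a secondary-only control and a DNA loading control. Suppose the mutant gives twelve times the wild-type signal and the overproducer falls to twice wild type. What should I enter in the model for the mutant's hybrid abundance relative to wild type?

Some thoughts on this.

Twelve is the ratio of antibody signals, so I first need to ask what the antibody is seeing. Your dilution series handles saturation, the loading control handles unequal DNA, and the secondary-only blot handles stray detection. None establishes that S9.6 is binding hybrids, and it also binds double-stranded RNA. Spin columns can carry RNA through, and a small RNase A addition doesn't guarantee removal of duplex RNA, which resists it in salty buffers. In low salt, the same enzyme can attack hybrids and erase real signal.

The overproducer looks like the answer to this, because RNase HI removes hybrids and leaves duplex RNA alone. But it acts in living cells. Relieving R-loops in this very sick mutant also changes growth, replication and transcription, so it could lower the amount of structured or antisense RNA reaching your blot. The drop to twofold supports an R-loop-driven defect without showing that the lost signal was itself hybrid.

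Contamination could distort the ratio either way. If half the wild-type signal were a background shared by all strains, the true ratio would be 11.5 divided by 0.5, or 23. If the mutant instead accumulated duplex RNA, it could be far below twelve. Subtracting the overproducer doesn't resolve this.

I expect the mutant really does have more hybrids, but I would not enter twelve as a measured abundance. Leave it as a free parameter until you repeat the blot with one change: treat the purified DNA with RNase III to remove duplex RNA, then split each sample for incubation with or without RNase H. Enter the signal lost to RNase H per unit DNA in the mutant, divided by the same quantity in wild type. If the wild-type loss is indistinguishable from noise, enter only a lower bound.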